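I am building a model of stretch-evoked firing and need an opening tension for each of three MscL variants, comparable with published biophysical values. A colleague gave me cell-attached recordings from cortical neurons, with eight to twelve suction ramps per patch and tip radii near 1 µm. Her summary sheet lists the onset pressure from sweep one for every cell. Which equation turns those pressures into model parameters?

Go back to the raw sweeps before converting anything. Sweep one often contains a partial response, a burst of small events that can nearly double a sensitive variant's apparent threshold pressure. Your model could end up with three practically identical channels.

With variant and pressure masked, identify the full responses that often develop later: larger, cleaner currents that terminate sharply on release. Drop sweeps without baseline recovery. Measure onset pressures, check that they plateau across cycles, and average only full responses within each cell. List partial thresholds, conversion cycles and unconverted patches separately, without using them to fill gaps.

Then apply τ = γ + rP/2, where γ is membrane–glass adhesion (1.6–3.7 mN/m), r is the tip radius and P is suction (133 Pa per mmHg). For example, 90 mmHg at 1 µm gives roughly 8–10 mN/m. Summarize across cells and carry the adhesion range into your model.

Few data support this distinction, so ask for excised patches to confirm the full thresholds. Also run the model with early-response values, which may better describe undisturbed neurons.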